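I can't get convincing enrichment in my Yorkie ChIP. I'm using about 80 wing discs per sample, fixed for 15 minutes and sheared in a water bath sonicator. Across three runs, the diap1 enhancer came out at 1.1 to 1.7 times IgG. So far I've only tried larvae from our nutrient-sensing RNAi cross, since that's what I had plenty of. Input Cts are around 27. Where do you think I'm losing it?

I'd suspect the larvae first. If your RNAi lowers TOR signalling, it may keep Yorkie off its enhancers even when it's nuclear. Normal discs give only two- to threefold enrichment at diap1, so partial loss can look like failure.

1. Run well-fed driver-only controls alongside the cross, with 150 to 200 discs each. Enrichment in controls alone points to biology. If tissue is limiting, try inducing knockdown throughout grown discs.
2. If both fail, improve crosslinking, since Yorkie binds DNA indirectly. Try 2 mM DSG for 30 minutes before 1% formaldehyde for 10 minutes.
3. Check that fragments are 200 to 500 bp, and use 200 to 300 discs if your IP Cts exceed 33.
4. If it's still flat, check pulldown by western, or switch to tagged Yorkie with anti-GFP.

Make sure your primers cover the Hippo response element, and compare percent input against a negative locus and Yorkie-knockdown discs, because IgG ratios are noisy.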